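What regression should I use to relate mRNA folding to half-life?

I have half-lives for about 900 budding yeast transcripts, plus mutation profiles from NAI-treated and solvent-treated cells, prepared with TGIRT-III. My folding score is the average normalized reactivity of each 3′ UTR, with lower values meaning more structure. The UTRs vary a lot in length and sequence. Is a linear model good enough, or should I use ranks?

Averaging over every base is customary, but here it may confuse composition with folding, and neither model fixes that. Adenine, usually a strong SHAPE responder, can be the weakest when TGIRT-III reads NAI adducts. Adenine-rich UTRs would then score as structured even when open. This expectation is provisional, so see whether exposed, unpaired adenines in your rRNA gain fewer mutations over control than other exposed, unpaired bases. Recompute your scores from C, G and U alone, and link structure to half-life only if the association survives.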